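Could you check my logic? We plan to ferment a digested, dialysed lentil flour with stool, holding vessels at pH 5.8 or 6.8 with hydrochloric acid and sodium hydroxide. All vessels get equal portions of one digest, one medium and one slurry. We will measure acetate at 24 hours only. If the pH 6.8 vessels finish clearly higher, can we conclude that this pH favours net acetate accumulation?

A final concentration is a sum, and sums can credit one source with another's contribution. Gene counts do this when abundant reads from an untranslated tail make a scarcely produced peptide look plentiful. In fermentations, acids can survive dialysis and enter with the food, so an excess over a water control may never have been made by the microbes.

To distort a comparison, though, that starting load must differ between the things compared. Your lentils may well bring acetate, but both arms receive the same amount, and it cancels in their difference.

So yes, draw that conclusion. Run the endpoint assay as planned, subtract the pH 5.8 mean from the pH 6.8 mean, and report the difference, with its uncertainty, as the effect of pH.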